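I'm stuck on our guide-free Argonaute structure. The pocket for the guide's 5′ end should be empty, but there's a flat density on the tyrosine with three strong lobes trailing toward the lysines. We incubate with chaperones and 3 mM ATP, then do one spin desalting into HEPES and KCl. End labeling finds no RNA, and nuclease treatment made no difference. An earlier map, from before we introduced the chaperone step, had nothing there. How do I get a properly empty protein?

That sounds like ATP from the chaperone step, with adenine stacked on the tyrosine and three phosphates reaching the lysines that normally hold the guide's 5′ phosphate. One spin desalting can easily leave tens to hundreds of micromolar, and ATP would escape both your RNA tests. With no guide to compete, the pocket may hold it even after a large dilution. To check, refine ATP against one half-map and test the fit in the other. A prep omitting only the ATP is the direct control.

1. If you can do without the chaperone step, drop it, since your earlier map was empty.
2. Otherwise, finish the incubation, rebind the protein to its affinity resin, and wash slowly with 20 to 30 column volumes containing 0.5 to 1 M KCl to weaken the phosphate contacts. Follow with gel filtration into your usual buffer.
3. If ATP persists, treat with alkaline phosphatase before that cleanup. It takes ATP to adenosine, whereas apyrase leaves AMP and hexokinase leaves ADP, either of which could still occupy the pocket. It may also dephosphorylate your protein, so use extended high-salt dialysis if that matters.
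4. Before collecting again, heat-denature an aliquot, spin, and assay the supernatant with luciferase, alongside your current prep. Aim for well under 0.1 ATP per protein. HPLC or LC-MS is better after enzyme treatment because it also detects ADP and AMP.

Avoid phosphate and sulfate in the final buffer, as both can bind there. Empty Argonaute can be less stable, so keep it cold and use it promptly.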